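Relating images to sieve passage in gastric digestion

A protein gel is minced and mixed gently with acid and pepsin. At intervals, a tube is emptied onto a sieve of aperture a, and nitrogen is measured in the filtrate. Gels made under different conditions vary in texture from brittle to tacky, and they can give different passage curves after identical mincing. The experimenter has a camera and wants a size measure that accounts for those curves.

Begin with what the sieve sorts, which is any body that holds together on arrival. If n compact fragments of diameter f stick together, conservation of volume gives a clump at least f × n^(1/3) across. Eight fragments thus make a body at least twice as wide as one. Sticky mince, such as pH 3 whey gel, can keep its clumps through gentle tumbling, while equally fine pH 5 mince passes. Dilution and dispersal reveal only f, and undigested samples miss clumps formed later. The procedure follows from this.

1. Photograph fresh mince undiluted and dispersed as a baseline. Allocate separate imaging and sieving tubes to every time point.
2. Most importantly, capture the digest as the sieve would meet it. Pour it gently into a wide dish and photograph immediately, without dilution, stain, rinsing or brushing. Tilt it to see which pieces are joined.
3. Leave watershed splitting off. Equating each object's area A to a circle's gives d = 2√(A/π). The oversize share is ΣA for objects with d > a, divided by total area.
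4. Disperse the same material and rephotograph it. Calculate R = intact / dispersed area-weighted median diameter. Without adhesion R should be near one, so an excess beyond replicate scatter suggests clumping. A nonsticky gel gauges accidental overlap.
5. Sieve the partner tube and photograph the residue before a minimal, fixed rinse. Test whether extra rinsing raises passage and whether the residue disperses below a.
6. Calculate passage = 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, since evaporation inflates it.
7. Follow free amino groups and pH, because passage can rise through either clump separation or proteolysis, and rising pH suppresses pepsin.

The distinction matters less for nonsticky crumbs or elastic fragments already larger than a, and it depends on the mixing method. Support comes mainly from observed stickiness, so pilot the paired images against measured passage.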